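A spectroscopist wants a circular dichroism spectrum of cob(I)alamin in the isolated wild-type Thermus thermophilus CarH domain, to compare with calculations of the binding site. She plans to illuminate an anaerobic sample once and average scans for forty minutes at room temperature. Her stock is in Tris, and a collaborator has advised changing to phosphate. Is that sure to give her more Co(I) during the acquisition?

Let f(t) be the fraction of the light-generated Co(I) remaining at time t. As Co(II) replaces it, their combined signal is

S(t) = f(t) × S(I) + [1 − f(t)] × S(II),

where S(I) and S(II) are the pure spectra. Averaging scans therefore weights the desired spectrum by the mean of f. In Tris, f reaches essentially zero in about an hour, so a forty-minute average contains substantial Co(II). She would be testing her calculations against a mixture.

Slower decay raises that mean, and this domain's Co(I) does decay more slowly in phosphate. So yes, the change will preserve more of it. It will not hold f at one, because conversion continues.

She should exchange thoroughly before illumination and keep the cell anaerobic. A starting composition, still to be optimised, is 50 mM sodium phosphate plus 100 mM NaCl, pH 7.5. She should save the scans separately, track Co(I) at 388 nm and Co(II) at 475 nm, and average only the scans collected before appreciable Co(II) appears.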